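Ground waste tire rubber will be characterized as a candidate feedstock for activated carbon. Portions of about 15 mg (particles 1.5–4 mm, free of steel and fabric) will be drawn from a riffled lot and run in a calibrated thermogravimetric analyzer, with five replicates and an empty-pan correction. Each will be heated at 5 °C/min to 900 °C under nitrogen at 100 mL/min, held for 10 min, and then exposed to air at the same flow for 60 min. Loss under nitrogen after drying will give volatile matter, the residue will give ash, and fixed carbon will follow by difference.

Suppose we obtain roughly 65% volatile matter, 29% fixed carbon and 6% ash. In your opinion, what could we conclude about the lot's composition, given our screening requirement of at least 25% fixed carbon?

Fixed carbon is defined by the heating program, so it is reasonable to ask whether the slow 5 °C/min ramp favors charring and inflates it. To change the decision, that effect would have to account for more than four percentage points. Such shifts can occur in biomass, but tire rubber's fixed carbon is mostly carbon black added during manufacture, which stays in the pan under nitrogen. The natural and synthetic rubbers decompose almost completely to volatiles at any ordinary analyzer ramp. A faster ramp would move the mass loss to somewhat higher temperatures, but decomposition would still finish far below 900 °C, probably changing the residue by roughly a point at most.

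Riffling and five replicates support the lot average, and an hour in air is ample to burn off about 4 mg of carbon. The lot can be reported as approximately 65% volatile matter, 29% fixed carbon and 6% ash, with the replicate spread. That composition is typical of tire rubber and passes the 25% screening requirement.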